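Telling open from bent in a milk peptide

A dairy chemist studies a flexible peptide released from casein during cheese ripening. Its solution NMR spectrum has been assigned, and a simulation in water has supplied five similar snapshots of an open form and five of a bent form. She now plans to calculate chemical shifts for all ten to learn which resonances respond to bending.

Including the nearest waters seems realistic, and it does improve absolute amide proton shifts. However, every snapshot captures different water contacts. With only five per form, the resulting spread can swamp most effects of bending. A continuum leaves a largely constant error that disappears on subtraction.

She should therefore relax each structure with PM7 in its frozen hydration shell and then discard the shell. Fast predictors such as SPARTA+ come first, since they often discriminate as well as DFT or better. For wider coverage, she can compute GIAO shieldings in COSMO water and reference them to obtain shifts.

For each nucleus, she divides the absolute difference between the two means by √[(s_open² + s_bent²)/2], where s is the standard deviation across snapshots. Values above 3.29 identify candidates, usually a minority. All nuclei need screening, as atom type does not reveal which will respond. Amides that gain an internal hydrogen bond deserve caution.

Support for this practice is limited and differs among laboratories. Test it by restoring the waters for several residues and comparing the spreads.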